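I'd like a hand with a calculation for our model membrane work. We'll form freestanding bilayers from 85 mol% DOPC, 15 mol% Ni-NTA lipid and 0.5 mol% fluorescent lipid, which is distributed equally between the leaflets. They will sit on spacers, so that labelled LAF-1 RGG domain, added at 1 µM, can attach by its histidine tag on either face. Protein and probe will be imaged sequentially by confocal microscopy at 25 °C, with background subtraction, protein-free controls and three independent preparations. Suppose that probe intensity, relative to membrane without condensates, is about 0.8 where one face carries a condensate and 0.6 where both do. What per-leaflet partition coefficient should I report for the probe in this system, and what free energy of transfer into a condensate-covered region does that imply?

A confocal microscope cannot resolve the two leaflets, so each pixel reports their sum. With the probe equally distributed, each leaflet supplies half the signal from condensate-free membrane. Define K as the probe concentration in a covered leaflet divided by that in an uncovered leaflet, using the surrounding membrane as the reference and taking intensity as proportional to concentration.

With one face covered, the relative intensity is (1 + K)/2, so 0.8 gives K = 0.6. With both faces covered, the relative intensity is simply K, which again gives 0.6. That agreement supports treating the leaflets as independent, with each condensate removing about 40% of the probe from the leaflet it touches.

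You might wonder whether the tether causes the exclusion, since His-tagged protein can gather nickel lipids beneath a condensate and displace other lipids. It may contribute, and that would matter if you were assigning the effect to the RGG sequence itself or extending it to untethered condensates. But you are asking about partitioning in this system, of which the tether is a part. K is a ratio of concentrations whichever interactions set it, so the calculation is unchanged.

The free energy of transfer from an uncovered to a covered region is ΔG = −RT ln K. At 298 K, RT is 2.48 kJ/mol and ln 0.6 is −0.51, giving +1.27 kJ/mol. The positive sign means that entry is mildly unfavourable. This value applies per mole of probe in one leaflet, so do not double it where both faces are covered.

Calculate K and ΔG separately for each of your three preparations to obtain the spread, and state the lipid composition and temperature alongside them. Report a per-leaflet partition coefficient of about 0.6 and a transfer free energy of about +1.3 kJ/mol, equivalent to 0.30 kcal/mol or 0.5 kT per molecule.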